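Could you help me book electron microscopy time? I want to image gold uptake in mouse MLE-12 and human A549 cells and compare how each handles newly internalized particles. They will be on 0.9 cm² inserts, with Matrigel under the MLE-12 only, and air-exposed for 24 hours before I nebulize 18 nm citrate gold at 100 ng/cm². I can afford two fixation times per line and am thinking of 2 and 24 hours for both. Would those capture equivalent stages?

They may not, because the particles start in different surroundings. Expect around 70 µm of liquid over MLE-12 and less than 10 µm over A549, still about a fourfold difference after nebulization. At two hours, MLE-12 is clearing gold from that liquid more slowly and has passed much less. Depth is the leading explanation, although the cells could also be slower to take gold up. A sparse micrograph would not tell you which. Run a pilot before booking.

1. Just before exposure, pipette the surface liquid from about ten spare inserts per line. Calculate depth in µm as 10 × volume in µL ÷ 0.9. Record results under 10 µm as upper bounds.

2. If the depths match, look to other causes for any delay. Otherwise, prepare MLE-12, normal A549 and A549 topped up to the MLE-12 depth. A 60 µm shortfall takes 5.4 µL per insert.

3. Dose all three groups, along with empty wells to measure deposition.

4. At 2 and 24 hours, rinse each surface twice with 300 µL of PBS and pool the rinses. Collect cells and basal medium separately, and measure gold in each fraction. Together they should contain roughly 75–80% of the empty-well dose. This locates the gold but cannot distinguish late arrival from slow uptake.

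5. Compare the two A549 groups at two hours, which is the decisive test. If the top-up changes nothing, investigate the cells, their secretions and the Matrigel. If it creates a lag, check whether the topped-up A549 now resembles MLE-12, since equal depth is not yet a demonstrated fix.

Keep the 24-hour slot, when both lines pass about 2%. If matching depth closes the early gap, fix both at two hours under matched conditions. If the gap persists, add intermediate pilot samples and choose each line's early fixation time to give similar cell-associated gold.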